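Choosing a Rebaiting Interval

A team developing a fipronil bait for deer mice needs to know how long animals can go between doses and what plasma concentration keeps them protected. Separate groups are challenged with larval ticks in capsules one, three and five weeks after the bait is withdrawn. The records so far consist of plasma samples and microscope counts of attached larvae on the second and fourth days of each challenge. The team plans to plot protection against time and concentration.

A larva can finish its meal without ever lowering the attached count. Many feeders go unseen, and newly visible larvae mask those that depart. Protection calculated from the decline therefore tends to look complete after it has begun to fail, making the interval too long and the protective concentration too low.

Both decisions require new challenges with concurrent controls. House every mouse separately above a water moat and gather replete larvae twice daily, from infestation through day 4 or until feeding stops. At each time point, compute 100 × (C − T) / C from the control and treated means per mouse. Keep the larvae for about eight weeks and compute it again for nymphs.

Next, plot each mouse's replete count against its own plasma fipronil sulfone. Group averages can conceal the single poorly dosed animal responsible for all survivors. Locate the concentration above which mice yield none, and choose an interval that keeps individuals above it. Partial protection may persist below that level. The interval remains provisional, because capsule challenges do not establish performance outdoors.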